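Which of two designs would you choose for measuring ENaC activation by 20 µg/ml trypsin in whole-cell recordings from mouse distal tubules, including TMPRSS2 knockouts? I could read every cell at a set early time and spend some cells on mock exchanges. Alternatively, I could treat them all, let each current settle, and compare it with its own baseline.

Letting the current settle underestimates activation, since clear responses usually peak at 3–5 minutes and then decay. Relying on each cell's baseline alone also counts the spontaneous rise in late connecting tubule and initial collecting duct as activation.

Check timing and drift in every segment and genotype first. Then, cycling amiloride throughout, express the amiloride-sensitive current at +3 minutes relative to that at −1 minute. From each treated value, subtract the average for mock cells matched in timing, segment and genotype. Go with your first design.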